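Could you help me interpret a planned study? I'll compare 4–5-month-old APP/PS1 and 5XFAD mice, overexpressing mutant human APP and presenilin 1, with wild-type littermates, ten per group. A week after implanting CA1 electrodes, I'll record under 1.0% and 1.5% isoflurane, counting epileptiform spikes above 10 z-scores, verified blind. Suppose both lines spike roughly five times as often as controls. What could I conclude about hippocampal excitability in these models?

The first consideration is whether the detector could manufacture a fivefold difference. A z-score threshold depends on background variance, which changes as isoflurane produces burst suppression. A quieter background in mutants would lower the threshold in microvolts and admit smaller events. However, ten standard deviations is stringent, and blind verification should reject ordinary bursts. Comparing absolute thresholds and spike amplitudes would expose any substantial bias.

The detector could also saturate, because spikes inflate the standard deviation used to find them. As a rough illustration, five 20 ms spikes per minute occupy under 0.2% of the record, whereas events cannot exceed ten standard deviations for more than 1% of it. There is headroom at such rates, and heavier spiking would cause undercounting in mutants, shrinking the difference.

A separate concern is that APP overexpression itself might cause the spikes, independently of amyloid-β. This is plausible, and using two lines does not exclude it, since both overexpress APP and carry mutant presenilin. Their agreement does make an insertion-site accident unlikely. Yet even if overexpression accounted for the entire excess, these mice would still be hyperexcitable. It would change the explanation and the relevance to human disease, while leaving the answer about these models intact.

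The result would therefore support the conclusion that both APP/PS1 and 5XFAD mice show network hyperexcitability in CA1 under isoflurane at 4–5 months, expressed as roughly fivefold more epileptiform spikes than in their littermates. Absolute rates should be reported separately for each concentration. The data would not establish that the same excess occurs during waking, that the spikes originate in CA1, or that amyloid-β causes them. Those further claims would call for awake recordings, multisite recordings, and knock-in or wild-type APP overexpression comparisons, respectively.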